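Shaking a tissue extract with hexane and watery methanol is meant to remove fat before lipid analysis. The discarded hexane also takes some ceramides, while phospholipids stay, so the profile changes. Any cleanup can misrepresent a sample if it removes one component preferentially.

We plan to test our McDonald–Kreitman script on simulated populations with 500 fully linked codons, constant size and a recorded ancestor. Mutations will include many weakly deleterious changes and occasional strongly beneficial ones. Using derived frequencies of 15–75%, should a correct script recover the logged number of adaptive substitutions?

The upper cutoff is also a cleanup, and where it removes a distinctive class, the remainder misleads. Here that class includes harmful variants dragged upward by sweeps, which also fix them. Without these, the non-synonymous to synonymous ratio understates non-adaptive fixation, so expect even a correct script to overcount adaptation.

Unlike fat removal, the best window depends on the evolutionary regime.

1. Calculate R = non-synonymous count/(synonymous count + 1) below 15% and at 15–75%, bootstrapping whole sequences.
2. If the first R is clearly larger and sweeps occur, include every unfixed variant from 15% upward, which reduces the bias.
3. If competing beneficial mutations dominate instead, keep 15–75%. If background selection dominates, both windows can undercount, so consider asymptotic extrapolation.
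4. Report both windows beside the logged count.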